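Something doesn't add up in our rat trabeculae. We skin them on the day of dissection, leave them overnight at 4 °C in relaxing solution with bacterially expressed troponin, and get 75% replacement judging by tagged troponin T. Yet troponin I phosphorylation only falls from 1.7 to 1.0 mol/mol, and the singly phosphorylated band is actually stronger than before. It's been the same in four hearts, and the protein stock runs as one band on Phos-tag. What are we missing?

Most likely the new troponin I is being phosphorylated overnight. Freshly skinned trabeculae can retain kinases, and relaxing solution supplies ATP for many hours, even at 4 °C. With 75% replacement you'd expect about 0.43 mol/mol, and simply removing native protein couldn't strengthen the singly phosphorylated band.

The other candidate is that tagged troponin T overstates troponin I replacement, for example through excess free troponin T binding, while a phosphatase converts the remaining doubly phosphorylated protein to the single form.

Split trabeculae from one heart three ways and compare them with a sample quenched straight after skinning:

- Run your usual exchange as the reference.
- Exchange in ATP-free rigor solution with EGTA, after washing out ATP and creatine phosphate. A fall towards 0.4 confirms kinase activity and gives you the fix, if that's low enough.
- Incubate in relaxing solution without troponin. A shift from the double to the single band reveals phosphatase activity.

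If rigor harms the mechanics, keep the relaxing solution, add about 1 µM staurosporine and wash it out before measuring. More thorough Triton skinning may help too.

For a baseline near zero, use lambda phosphatase after exchange, which clears the native troponin I too. Wash out ATP, then EGTA, and incubate with 3,000 units/ml in rigor buffer with 1 mM MnCl₂ for an hour at room temperature. Wash back into relaxing solution and measure promptly. Skip this if you need native phosphorylation of MyBP-C or other proteins.

If phosphorylation stays near 1.0 without ATP, check the complex's subunit ratio and measure replacement with tagged troponin I. Check MyBP-C in the same samples as well, since the same kinase could be changing it.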